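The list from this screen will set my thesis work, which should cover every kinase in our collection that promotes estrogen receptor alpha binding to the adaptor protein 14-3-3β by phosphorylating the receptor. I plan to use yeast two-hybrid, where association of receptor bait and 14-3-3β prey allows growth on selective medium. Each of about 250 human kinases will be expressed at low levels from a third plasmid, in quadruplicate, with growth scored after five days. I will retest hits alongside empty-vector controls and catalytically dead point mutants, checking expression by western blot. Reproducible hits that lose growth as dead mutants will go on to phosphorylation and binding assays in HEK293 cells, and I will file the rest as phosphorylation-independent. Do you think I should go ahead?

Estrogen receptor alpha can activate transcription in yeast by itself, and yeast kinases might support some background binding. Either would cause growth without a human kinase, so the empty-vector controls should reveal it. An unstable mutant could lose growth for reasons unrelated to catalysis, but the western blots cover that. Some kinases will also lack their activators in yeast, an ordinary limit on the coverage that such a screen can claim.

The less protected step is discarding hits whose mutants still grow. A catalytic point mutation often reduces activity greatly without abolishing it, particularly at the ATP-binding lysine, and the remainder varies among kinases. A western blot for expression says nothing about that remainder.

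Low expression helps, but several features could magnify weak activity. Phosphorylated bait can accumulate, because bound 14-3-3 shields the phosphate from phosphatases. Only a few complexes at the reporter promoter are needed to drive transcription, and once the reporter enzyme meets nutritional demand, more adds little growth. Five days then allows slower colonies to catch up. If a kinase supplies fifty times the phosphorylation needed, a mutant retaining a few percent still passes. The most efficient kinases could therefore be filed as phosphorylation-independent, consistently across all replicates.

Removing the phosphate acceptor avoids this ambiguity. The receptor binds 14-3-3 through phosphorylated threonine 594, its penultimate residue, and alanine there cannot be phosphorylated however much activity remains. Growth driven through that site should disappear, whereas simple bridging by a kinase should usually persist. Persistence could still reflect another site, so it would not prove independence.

But must bridging and phosphorylation be alternatives? The prey is an adaptor that binds many kinases, and a kinase that phosphorylates the receptor must also contact it. One enzyme could therefore hold the partners together and strengthen their binding by adding a phosphate. If the bridge alone clears the growth threshold, colonies would survive both a completely dead kinase and the loss of threonine 594, although that kinase belongs in the thesis. Neither mutation can safely exclude it, and the set-up cannot tell us how often this happens.

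Run the screen, but record hits whose dead mutants still grow as undetermined, and carry every reproducible hit into HEK293 cells. Compare active kinase, dead kinase and empty vector, checking for comparable expression, and advance those whose active form raises both receptor phosphorylation and 14-3-3β binding above both controls. These graded measurements are also less easily saturated by residual activity. The original filter is clearly unable to establish independence, even though the number of kinases it would lose is uncertain.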